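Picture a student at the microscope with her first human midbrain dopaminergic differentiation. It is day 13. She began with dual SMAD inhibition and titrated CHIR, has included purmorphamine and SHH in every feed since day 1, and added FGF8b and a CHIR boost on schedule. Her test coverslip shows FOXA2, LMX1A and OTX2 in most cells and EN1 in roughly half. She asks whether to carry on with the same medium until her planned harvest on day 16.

She should carry on. When would we worry about EN1 lagging behind FOXA2? We would worry if someone had taken FOXA2 as permission to stop purmorphamine, since early withdrawal can hold EN1 down while the other markers look excellent. But look at her feeds. The agonist has been there all along. The ordinary reading therefore applies, which is that patterning is still under way, and the EN1 fraction normally climbs after day 13. On day 16, she should count EN1/LMX1A double-positive cells among all nuclei and confirm that they retain OTX2 and FOXA2.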